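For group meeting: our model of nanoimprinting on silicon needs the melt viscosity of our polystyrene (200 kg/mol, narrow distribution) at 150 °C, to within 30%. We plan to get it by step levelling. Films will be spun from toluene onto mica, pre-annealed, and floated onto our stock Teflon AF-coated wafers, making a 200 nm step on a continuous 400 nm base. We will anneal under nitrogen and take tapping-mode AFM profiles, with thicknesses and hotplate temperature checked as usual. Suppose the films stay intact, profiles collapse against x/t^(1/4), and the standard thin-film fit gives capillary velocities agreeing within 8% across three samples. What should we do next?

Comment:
We would have a reproducible capillary velocity, and it is tempting to divide the surface tension by it and hand over the viscosity. Surface tension is known to within several percent, so that conversion is harmless. Confinement should not matter either, since the chains have a radius of gyration near 12 nm in a 400 nm base. Elasticity and residual spinning stress could distort early profiles, but the films are pre-annealed, and a lingering relaxation would tend to spoil the collapse.

What the AFM really measures, though, is how readily the film carries material sideways. The standard fit attributes all of that to shear within a melt that sticks to its substrate. Ours is entangled polystyrene on a smooth fluoropolymer, a pairing that invites slip. With slip length b and thickness h, the flow increases by a factor of about 1 + 3b/h. At our mean thickness of 500 nm, a slip length of 50 nm adds 30% to the velocity, and 200 nm makes the inferred viscosity less than half the true value. Slow levelling may produce much less slip than dewetting does, but we cannot assume it falls below such a small limit.

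Would our good results exclude this? Very strong slip would change the exponent, but moderate slip keeps the same quarter-power scaling and alters the profile shape only slightly. The fit would absorb it into the velocity. Three samples with the same thicknesses and coating would share the bias, so their 8% agreement demonstrates precision alone. The error would then pass into a model of imprinting on silicon, where that sliding is largely absent.

Our next step is to float the same stepped films onto clean silicon with its native oxide, where slip should be negligible, level them at 150 °C and take the viscosity from those fits. We are unsure how large the Teflon bias is, but fairly sure it could exceed our tolerance, so we will hold the present number back.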